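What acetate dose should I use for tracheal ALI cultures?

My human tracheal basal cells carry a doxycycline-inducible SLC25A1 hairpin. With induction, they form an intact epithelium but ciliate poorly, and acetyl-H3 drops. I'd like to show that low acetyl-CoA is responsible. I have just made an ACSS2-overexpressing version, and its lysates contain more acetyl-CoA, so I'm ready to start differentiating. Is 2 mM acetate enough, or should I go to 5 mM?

Neither dose is likely to bring the cilia back, and the combination will probably leave you with fewer than the hairpin alone does. A lysate tells you how much acetyl-CoA the cells contain, but cannot tell you whether it supports the ciliated program. Acetate restores histone acetylation in certain ACLY-deficient cell types, yet airway ciliation appears to need the citrate route.

Here is what I would run.

1. Put citrate back, and give it a way in. These cells make very little SLC13A5, so express that plasma membrane transporter and compare wells with and without added citrate. Confirm a rise in intracellular citrate. Expect an incomplete rescue from the pair and none from the transporter by itself.

2. Make hairpin-resistant wild-type and R282H SLC25A1 lines with similar expression on a blot. R282H cannot transport, so recovery confined to the wild type ties the phenotype to transport.

3. Keep your ACSS2 line for the separate question of whether the source matters. Use all eight combinations of control or SLC25A1 hairpin, vector or ACSS2, and basal or supplemented acetate, with doxycycline throughout. Analyze it two-sided so that you can detect harm.

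4. Before choosing that supplement, look up or assay the acetate in your medium. If it is already near 2 mM, extra may make no difference to acetyl-CoA.

5. Define success by chromatin and fate. Check FOXJ1 promoter opening and H3K27ac near ALI day 2, then FOXJ1 mRNA and ciliated coverage near week three. Stain for goblet cells too, in case all differentiation is blocked.

Don't abandon your hypothesis if acetate fails. If citrate helps and an ACLY knockdown mimics your hairpin, you have good support for dependence on that route. It would not prove that there are two pools, because too much ACSS2 could simply be bad for the cells.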